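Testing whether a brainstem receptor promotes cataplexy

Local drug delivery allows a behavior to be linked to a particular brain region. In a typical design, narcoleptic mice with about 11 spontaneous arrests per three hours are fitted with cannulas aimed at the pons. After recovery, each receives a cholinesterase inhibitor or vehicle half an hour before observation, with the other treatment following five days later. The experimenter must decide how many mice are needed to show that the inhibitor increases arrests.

The decisive quantity is the count under vehicle, which may be close to zero. An implant combined with a fresh pontine infusion can suppress arrests far beyond any customary allowance for surgery. Begin with 5% of the intact rate, here 0.55 per session, and repeat the planning at 2% and 10%. These values are provisional and untested at other brain targets. Replace them by observing pilot animals intact, implanted but uninfused, and after vehicle.

The number of mice for 80% power at two-sided 5% significance is approximately 7.85 × [1/m + 1/(Rm)] / (ln R)², with m the summed vehicle count per animal and R the fold change. At 0.55, a fivefold increase requires seven mice, a doubling 45, and a halving about 90. Negative binomial simulation of the pilot counts shows how much session variability adds.

A small cohort therefore suits a strong promoter of arrests but says little about suppression. Present preoperative counts beside the randomized comparison. Even a fivefold rise would remain well below 11 and might partly represent relief of procedural suppression.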